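A hasty reader would say that old rats have lost much of their ability to weaken synapses. In brain slices, however, that ability emerges over hours after cutting, and more slowly in aged tissue. A deficit seen at four hours has largely gone by six.

Similarly, ceramic bone scaffolds can seem harmless to red blood cells after an hour, yet burst many within a day, possibly by gradually changing the liquid. The mechanisms differ, but both measurements are taken before a slow process has shown its size.

**Exercise**

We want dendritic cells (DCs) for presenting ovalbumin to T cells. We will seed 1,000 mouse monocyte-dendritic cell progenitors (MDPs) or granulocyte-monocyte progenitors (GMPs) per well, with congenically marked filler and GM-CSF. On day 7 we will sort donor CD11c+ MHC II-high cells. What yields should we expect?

**Solution**

Two populations share one deadline, which will shortchange whichever is slower. Here GMPs correspond to the aged slices, probably because they pass through several intermediate stages. Expect a good MDP yield and few GMP-derived DCs, wrongly suggesting that GMPs are a poor source.

MDP-derived DCs peak by about day 7, whereas GMP-derived DCs, which are mainly CD32b-positive, peak after the second week. Two extra days will not close that gap. Start the GMPs about two weeks ahead of the MDPs, replace half their GM-CSF medium every three to four days, and sort them at days 16–21.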